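A peak near 412 nm can take hours to appear when a TANGO2-family protein meets oxidised heme. A reducing agent hurries it along, possibly because the protein prefers its heme reduced. A single scan just after mixing could suggest no binding.

I've also been reading about marrow cultures. Granulocyte-monocyte progenitors yield few dendritic cells at the customary one-week harvest, but peak after the second week, probably because they have several stages to traverse. In each case an able but unhurried system is judged by expectations formed on quicker ones.

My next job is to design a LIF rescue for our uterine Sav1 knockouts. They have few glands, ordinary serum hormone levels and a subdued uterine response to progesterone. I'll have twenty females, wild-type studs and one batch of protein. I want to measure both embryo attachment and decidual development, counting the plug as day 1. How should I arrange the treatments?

My instinct is to copy the natural day 4 pulse, but that would be my one-week harvest. Progesterone priming is the slow step, and LIF depends on it, so I'd see little attachment and wrongly call the defect irreversible. I can't rely on speeding things up as with the heme, either, because extra early progesterone helps this line only partly.

The known lag is about a day. I'll check it by comparing Ihh, Hdc, Fst and Ltf in day 4 and day 5 mutants with day 4 controls. If the mutants catch up on day 5, I'll inject 50 µg LIF or vehicle at 09:00 that day and score on day 6.

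Decidua can remain abnormal after late rescue, so I'll test longer priming through diapause in both genotypes. That means ovariectomy on the morning of day 4, 2 mg progesterone daily from day 5, and 25 ng estradiol plus 50 µg LIF on day 9. I'll measure Bmp2 and Wnt4 on days 11 and 13.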